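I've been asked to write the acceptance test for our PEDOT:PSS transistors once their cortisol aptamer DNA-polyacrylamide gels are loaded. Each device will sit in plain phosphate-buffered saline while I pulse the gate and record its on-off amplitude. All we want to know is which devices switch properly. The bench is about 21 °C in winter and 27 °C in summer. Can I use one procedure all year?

Temperature would worry me if I were judging the response to cortisol, which can fade out or change direction on these gels between roughly 20 and 35 °C. But nothing gets dosed in this test. I'm recording the ligand-free signal, and that stays similar over these temperatures, so there is no binding response whose sign I could misread. I'll pulse each device at whatever the bench temperature is, check that its amplitude is repeatable and within our usual limits, and use the same procedure in both seasons.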